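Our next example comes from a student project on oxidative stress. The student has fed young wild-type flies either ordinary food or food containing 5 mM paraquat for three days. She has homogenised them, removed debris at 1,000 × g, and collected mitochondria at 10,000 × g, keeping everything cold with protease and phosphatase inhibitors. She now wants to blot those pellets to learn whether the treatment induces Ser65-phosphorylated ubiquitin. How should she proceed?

You may remember a setting in which such pellets mislead. Untreated flies without parkin build up chronically damaged, swollen muscle mitochondria, and crude enrichment misses much of the phospho-ubiquitin on them, probably because they sediment unusually. For those animals, we would use a detergent lysate of the whole fly.

Now look at what she has. Her flies are wild type, and her signal is induced by paraquat. That chronic mutant population is not what she is measuring, and mitochondrial fractions work for the paraquat response. She should carry on with the pellets she has made.

She dissolves them, measures protein, and loads equal amounts from treated and untreated flies of the same age in LDS sample buffer. After probing, she divides each lane's signal by its total-protein stain and compares independent preparations. As with any use of this antibody, she checks that the bands disappear with USP2 treatment. A stronger specific signal after paraquat then means just what it appears to mean: the treatment has induced the modification.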